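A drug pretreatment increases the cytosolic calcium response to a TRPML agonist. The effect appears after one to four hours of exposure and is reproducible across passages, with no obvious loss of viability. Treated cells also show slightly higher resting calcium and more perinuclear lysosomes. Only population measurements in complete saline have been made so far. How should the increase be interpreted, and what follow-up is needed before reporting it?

Report it for now as an enhanced agonist-evoked cytosolic calcium response. Increased lysosomal release is plausible, but measurements in complete saline also include influx, ER release and clearance. Higher resting calcium makes altered influx or clearance the first thing to exclude, while perinuclear clustering suggests lysosomal stress or adaptation.

- Repeat in calcium-free saline with 0.5 mM EGTA, applied just before the agonist. Loss of the enhancement implicates influx, including through surface TRPML1.
- Deplete the ER with 1 µM thapsigargin in that saline first. Persistence supports a lysosomal source, and the thapsigargin decay gives a rough comparison of clearance.
- Confirm channel dependence with 10 µM ML-SI3 (oxidant-activated channels may need 50 µM) or TRPML1 knockdown.
- Run an agonist concentration series and, separately, 200 µM GPN. A leftward shift with unchanged or lower GPN favours sensitisation, since a more active channel can partly drain the store yet release calcium faster. Increases in both maxima suggest a larger store, although GPN is not fully selective. Oxidants can sensitise TRPML1, so if that pattern appears, check whether 5 mM N-acetylcysteine during pretreatment prevents it.
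- Image single cells to distinguish larger responses from more responders, and check LAMP1 and lysosomal pH, especially if the drug is a lipophilic weak base.

Include drug-treated cells without dye to exclude fluorescence artefacts, and compare baseline-subtracted responses across at least three independent experiments. The first three checks are the minimum for claiming increased TRPML-mediated lysosomal release.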